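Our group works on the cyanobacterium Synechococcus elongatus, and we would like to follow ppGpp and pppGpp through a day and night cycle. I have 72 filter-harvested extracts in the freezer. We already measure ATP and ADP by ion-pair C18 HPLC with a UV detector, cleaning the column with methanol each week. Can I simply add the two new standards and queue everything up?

Add a chelating wash first. With bacterial extracts, ppGpp can develop a flat, easily missed component after a few dozen injections while ATP still looks acceptable. Trapped divalent metals are the suspected reason, and methanol removes them poorly. The lost area could pass for a daily rhythm.

Make sure your column is rated for pH 8. For a 150 × 4.6 mm column, pause every 20–25 injections and rinse with 20 mL of 5% acetonitrile. Pass through 20–30 mL of 50 mM EDTA, pH 8.0, followed immediately by 30 mL of 5% acetonitrile, since strong solvent precipitates EDTA. Finish with your methanol wash and restore the ion-pair reagent until retention is steady.

This advice comes from limited experience with E. coli, so your interval may differ. Compare a ppGpp standard's area and shape with its starting values every ten runs.

Before committing the frozen series, spike spare extract with realistic amounts of both compounds. Even a clean column may hide low ppGpp or show no pppGpp. If so, measure both by strong anion exchange and keep C18 for ATP and ADP.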